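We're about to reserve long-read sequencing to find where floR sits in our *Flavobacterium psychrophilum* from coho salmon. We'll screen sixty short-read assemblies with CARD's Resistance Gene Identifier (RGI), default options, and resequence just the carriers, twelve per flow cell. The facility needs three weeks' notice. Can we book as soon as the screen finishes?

Your booking would depend on a cutoff whose rejects nobody sees. When some real cases can't meet a criterion, they drop out before better evidence can rescue them. In drug-site mapping, demanding that a drug block labelling by its light-activated analogue can eliminate a real site, perhaps because the analogue binds harder.

Your criterion is a bitscore, and variant carriers could fail it, leaving you short of flow cells or cancelling altogether.

RGI can class a complete, 99%-identical floR from this species as Loose and never show it. Screen with `--include_loose`, starting from at least 80% identity and 80–120% of reference length, and check alignment coverage. Run ResFinder on all sixty, keeping imperfect matches, and book once you've resolved any disagreements by direct alignment.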